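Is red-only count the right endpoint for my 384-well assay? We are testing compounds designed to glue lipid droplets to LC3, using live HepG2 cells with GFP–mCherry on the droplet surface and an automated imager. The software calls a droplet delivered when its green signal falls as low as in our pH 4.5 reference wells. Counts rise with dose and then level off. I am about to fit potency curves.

Check that plateau first. Pushing fat into lysosomes can blunt their acidification, which leaves GFP glowing after arrival. Your most effective doses could therefore be the most undercounted. The reference wells show only that GFP dims when you impose a low pH.

Run vehicle and each dose with tagged LAMP1 and a lipid dye in spare channels, collecting z-stacks. Call droplets internalized when LAMP1 surrounds them, whatever their color. LysoTracker would miss the same compartments as your reporter.

Threshold mCherry/GFP at the 99th percentile from neutralized wells. At every dose, record the share passing among surrounded droplets, s, among free ones, b, and overall, p. Fit your curves to (p − b)/(s − b), switching to direct LAMP1 counts wherever s and b are close.

Also look for increased LAMP1 on intact cells and triglyceride in serum-free supernatant after roughly six hours. Exocytosis would make even corrected curves understate total delivery.

The evidence comes largely from synthetic tethers, and your compounds may differ. If s stays high throughout, plain thresholding will do.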